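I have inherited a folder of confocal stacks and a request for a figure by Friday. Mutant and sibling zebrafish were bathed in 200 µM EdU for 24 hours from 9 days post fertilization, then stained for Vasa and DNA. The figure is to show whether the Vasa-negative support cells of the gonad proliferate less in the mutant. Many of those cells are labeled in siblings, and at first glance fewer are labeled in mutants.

The cells I am scoring are Vasa-negative, which makes this a somatic measurement. I would hesitate over germ cells at this age, since they can multiply without labeling in an EdU bath, possibly through poor incorporation. Not every lab finds that, and I would check it against wild-type germ cell counts over time, with phospho-histone H3 as my readout. But gonadal soma incorporates EdU well, and the siblings show labeling in exactly the population I need. The existing stacks will do.

I will hide the genotypes, outline each gonad so that no gut nuclei creep in, and exclude Vasa-positive cells. With one threshold for the batch, I will count each nucleus once and calculate 100 × EdU-positive somatic nuclei / all somatic nuclei. Each larva contributes one value.

After confirming that the groups are matched in stage, I will plot those values and give the difference with its confidence interval. If the mutants come out lower, I will report that a smaller share of their support cells made DNA during that day.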